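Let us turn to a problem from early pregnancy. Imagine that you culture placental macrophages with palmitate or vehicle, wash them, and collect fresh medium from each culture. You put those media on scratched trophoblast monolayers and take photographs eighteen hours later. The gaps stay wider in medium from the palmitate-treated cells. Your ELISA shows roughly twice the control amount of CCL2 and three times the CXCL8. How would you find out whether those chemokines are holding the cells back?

Many of you would pour in neutralizing antibody. But suppose these cells need a little chemokine to move and are slowed by a lot. You have just taken them from too much to too little. The gap stays open, and you acquit the guilty molecules. What you want is to bring the signal back to normal.

Start with your paired measurements and work out one minus control over treated. Here that means blocking half the CCL2 and two thirds of the CXCL8. That arithmetic is an untested way to rank batches, and it won't tell you what to pipette. Nor will the datasheet, which describes blockade.

You have to ask the scratch itself. Set up 0, 0.125, 0.25, 0.5, 1 and 2 micrograms per milliliter, adjusting for potency and load. Never step by more than twofold, because one doubling can carry you past the answer. Try each antibody alone, then both, when you may need less of each.

Now, here is the part to underline. Every dose goes into control medium as well as treated medium. Both also get isotype wells matched for total IgG, and you include serum as a positive control.

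Take percentage closure in treated medium with antibody, and subtract treated with isotype. Divide that by control with isotype minus treated with isotype. That is your rescue. Why use the isotype control as the target? Because two wells equally slowed by antibody can match perfectly without anything having recovered.

Keep the lowest dose that nearly completes the rescue and spares the control. Repeat it and its neighbors with independent batches, and titrate afresh for different chemokine levels or another readout. Fading rescue, slowed controls and an inactive isotype suggest that you went too far. If controls slow and nothing rescues, look below and between your doses.

Finally, this bell shape rests on sparse evidence, and nonspecific antibody effects have not been excluded. Test it by adding increasing amounts of recombinant chemokines to control medium.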